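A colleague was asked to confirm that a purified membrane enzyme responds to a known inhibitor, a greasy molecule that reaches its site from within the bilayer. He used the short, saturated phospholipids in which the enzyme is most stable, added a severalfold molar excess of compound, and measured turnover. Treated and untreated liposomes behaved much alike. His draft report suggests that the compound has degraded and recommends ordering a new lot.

The recommendation is premature, because intact compound could easily give this outcome. Lipids that preserve an enzyme can also hide its drug sensitivity. In a mixture like DMPC/DMPA, the effective dose can be tens of times higher than in native-like lipids, so little should be expected from a severalfold excess. Poor entry into the bilayer is a plausible cause, but neither the mechanism nor its generality is established.

The decisive check is to reconstitute the enzyme in a native-like mixture alongside the usual one, at equal lipid-to-protein ratios. For an E. coli inner-membrane protein, POPE/POPG (4:1) is suitable. He should take both from equimolar inhibitor to at least 300-fold excess, preincubate uniformly for one hour at room temperature, and express each series relative to its own solvent control.

He should also report maximum membrane loading, calculated as moles of inhibitor divided by total moles of inhibitor and lipid. Where drug rivals or outnumbers lipid, apparent inhibition may be aggregation or membrane disruption. Further work belongs in the mixture that retains basal turnover and allows inhibition at a low dose.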